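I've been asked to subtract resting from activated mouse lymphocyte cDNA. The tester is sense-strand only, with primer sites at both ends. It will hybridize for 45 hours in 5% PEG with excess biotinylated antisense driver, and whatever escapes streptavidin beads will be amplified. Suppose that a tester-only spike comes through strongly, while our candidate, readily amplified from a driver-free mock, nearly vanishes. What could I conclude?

Such a long incubation makes me wonder about overshooting, where extra treatment costs the very product I want. In suppression subtractive hybridization, a first step this long can abolish the library unless PEG is raised afterwards. That happens because the scarce leftover strands must find partners in a second hybridization before they can amplify exponentially.

My strands need no partner, since each already carries both primer sites. Nor can a sense-only tester use itself up by reannealing. There is no later pairing step to stall.

I can therefore read the loss in the ordinary way: the driver removed the candidate, so resting cells contain that sequence or a close relative. I'll keep the 45 hours and the buffer as written, and drop the candidate from my list of activation-only sequences.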